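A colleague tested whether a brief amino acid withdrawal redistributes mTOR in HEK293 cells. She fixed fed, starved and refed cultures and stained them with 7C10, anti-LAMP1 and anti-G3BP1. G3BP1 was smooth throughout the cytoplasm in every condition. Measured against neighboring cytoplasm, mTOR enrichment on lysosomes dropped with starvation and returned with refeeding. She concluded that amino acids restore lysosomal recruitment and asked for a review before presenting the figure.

An mTOR immunofluorescence image shows only the pools that its antibody can detect. This matters when cells form stress granules, as they do after arsenite. In those cells, 7C10 displays the lysosomal population, and seeing the granule population takes an antibody such as sc-1549-R on a companion coverslip.

Here, G3BP1 stayed evenly distributed in all three conditions. There is no sign of a granule compartment in which mTOR could be overlooked, and her claim concerns the very pool that 7C10 detects well. Her choice of a single mTOR antibody was sound, and staining for granule-associated mTOR would add nothing to this figure.

The quantification is also appropriate. She should continue to define lysosomes from LAMP1, divide the mean mTOR signal there by the mean in surrounding cytoplasm, and compare that ratio across independent experiments acquired with identical settings. Showing the G3BP1 channel would let the audience see the state of the cells. She can present her conclusion as written, that refeeding brings mTOR back to lysosomes.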